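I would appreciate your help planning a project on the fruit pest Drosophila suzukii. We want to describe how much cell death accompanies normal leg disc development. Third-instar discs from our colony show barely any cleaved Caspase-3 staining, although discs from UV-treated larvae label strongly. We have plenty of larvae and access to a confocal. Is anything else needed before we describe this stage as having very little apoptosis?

Yes, you need a second marker on untreated tissue. The UV sample demonstrates detection of induced death, which does not guarantee detection of developmental death. In *D. melanogaster* eye discs, Caspase-3 can pass such a control while leaving normal tissue almost unlabeled, and anti-cleaved Dcp-1 can show additional dying cells just ahead of the furrow. Even there, the evidence is limited and labs get conflicting results for unclear reasons. You will have to test whether it helps in your species and tissue.

Divide untreated siblings into parallel stains, since two rabbit primaries cannot be distinguished with your usual secondary. Use Caspase-3 on one set and Dcp-1 (Cell Signaling, Asp216) on the other, trying 1:200 first. Include UV-treated discs to see whether the new antibody reacts in *D. suzukii*.

Image through each disc without presuming where labeling will lie. Within a consistent anatomical region on maximum projections, divide above-threshold pixels by all pixels, holding settings and threshold steady for each marker.

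Report the antibody, location and labeled fraction. If both give sparse labeling, say that you detected little apoptosis, while allowing that some may have escaped both stains.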